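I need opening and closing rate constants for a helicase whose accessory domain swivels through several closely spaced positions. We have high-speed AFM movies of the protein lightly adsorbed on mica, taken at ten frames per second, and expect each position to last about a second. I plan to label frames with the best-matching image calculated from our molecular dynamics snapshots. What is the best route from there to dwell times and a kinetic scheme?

An AFM frame is assembled from successive lines while your helicase slides and rocks. Static matches can follow the frayed outline into wrong states, even with correct tip geometry and bounded tilt, creating false transitions that shorten dwells.

Fix the labels first. Simulate scans with fresh Gaussian pose jitter on every line, amply spanning your movies' fraying, and train a joint state classifier and denoiser. Classify each frame before fitting that state's orientation to the denoised image. Real-data validation is limited, so merge states confused in distorted, held-out simulations before measuring dwells.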